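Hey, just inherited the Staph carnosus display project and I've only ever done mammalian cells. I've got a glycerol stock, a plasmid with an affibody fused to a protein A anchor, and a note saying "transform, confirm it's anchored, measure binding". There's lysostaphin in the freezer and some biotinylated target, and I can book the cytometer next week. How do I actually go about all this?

You'll electroporate, check anchoring by Western, then measure binding by flow. Start now, as transformation is the awkward part.

1. Check the plasmid map for selection, promoter and tags. Streak the stock on tryptic soy agar at 37 °C.
2. Wash mid-log cells repeatedly in cold water, then 10% glycerol. Electroporate 50 µl of concentrated cells with 1 to 5 µg of desalted plasmid, starting around 2 kV in a 1 mm cuvette. Recover in broth for two hours, plate on antibiotic (often 10 µg/ml chloramphenicol), allow two days and confirm by PCR.
3. Boil transformants in SDS, wash thoroughly, then incubate with and without lysostaphin (100 µg/ml, 37 °C, 30 minutes). Blot the supernatants for the tag. Release only with lysostaphin supports anchoring and is enough for your binding work. Digestion can also free trapped protein, so if you later need to claim sortase anchoring, check that a version lacking the anchor's LPETG sorting motif shifts into the medium or SDS extract.
4. Incubate a few million cells with target (try 0.1 to 1,000 nM) in PBS with 0.1% BSA for an hour, keeping target in excess. Wash cold, stain with fluorescent streptavidin on ice, and wash again. Include untransformed and streptavidin-only controls.
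5. Use logarithmic scatter and a low side scatter threshold, since mammalian settings will miss bacteria. Fit median fluorescence against concentration for an apparent Kd.

If you get no colonies, try more DNA and fresh cells, with 0.5 M sucrose in the electroporation buffer.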